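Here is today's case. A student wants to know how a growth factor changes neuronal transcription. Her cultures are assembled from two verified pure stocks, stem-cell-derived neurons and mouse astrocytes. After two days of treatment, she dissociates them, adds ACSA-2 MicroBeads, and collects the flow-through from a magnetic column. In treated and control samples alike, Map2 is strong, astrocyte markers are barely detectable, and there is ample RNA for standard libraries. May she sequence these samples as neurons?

A flow-through can hold any cell that entered the column and escaped labeling. So always begin by asking what entered the column.

If the answer is dissociated adult mouse brain, the list includes endothelial cells and oligodendrocytes. Even a non-neuronal antibody cocktail may let those through, and shifts in their numbers can pass for gene regulation. Some laboratories get clean neurons and others do not, so you would check markers in your own preparation. High Cldn5 would prompt you to include CD31 MicroBeads, and high Olig2 would prompt you to try anti-O4 depletion first.

Now, what entered her column? She built the culture from neurons and astrocytes alone. There were no vessels or oligodendrocytes in the dish, so none can be in the tube. The only unwanted cells were astrocytes, which her beads target and her markers show to be depleted in both conditions. Further beads would add handling and could cost her neurons.

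So yes, she may. With plenty of RNA in hand, she should make standard libraries and compare treatment with control as usual.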